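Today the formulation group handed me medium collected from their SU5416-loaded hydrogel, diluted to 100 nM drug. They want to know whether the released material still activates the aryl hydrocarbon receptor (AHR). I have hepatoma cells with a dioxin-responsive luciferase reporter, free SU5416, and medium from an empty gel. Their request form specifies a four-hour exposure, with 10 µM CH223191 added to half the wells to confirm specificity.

The standard reading treats unblocked light as nonspecific, which could make me blame the gel for real AHR activity. CH223191 works poorly against SU5416, so even this hundredfold excess should leave most of the signal. Labs' findings are mixed and the evidence is thin, so I'll check here. I'll titrate free and released drug, going below the EC50, with and without antagonist, and use 1 nM TCDD to verify blockade. For specificity, I'll compare wild-type and AHR-deficient cells, alongside empty-gel medium. A true SU5416 response should vanish without the receptor.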